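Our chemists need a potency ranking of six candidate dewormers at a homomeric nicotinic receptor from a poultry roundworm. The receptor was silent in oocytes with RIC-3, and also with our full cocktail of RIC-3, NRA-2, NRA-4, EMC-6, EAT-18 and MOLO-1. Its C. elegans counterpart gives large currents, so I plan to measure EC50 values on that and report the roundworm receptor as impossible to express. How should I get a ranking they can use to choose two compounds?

Accessory proteins are not additive in oocytes, and a cocktail can be silent even when several of its ingredients would each rescue the receptor. Your real target may still be usable, and a surrogate could rank the compounds differently. Settle expression first.

1. Use the roundworm receptor with RIC-3 as your reference and the C. elegans receptor as your positive control.
2. Put most of your oocytes into three arms, giving the reference mix only NRA-2, only NRA-4 or only EMC-6. This separation matters most. Set EAT-18 and MOLO-1 aside. Each cRNA goes in at 12.5 ng, in a total of 50 nL.
3. Measure responses to 100 µM acetylcholine in 12 to 15 cells per arm. Run all arms on each recording day, through day three or later. Uneven currents of a few tens of nanoamperes are worth pursuing.
4. Reproduce the best arm with another batch, since the evidence favoring any particular helper is thin. Try further helpers singly on top of it, and accept only those that increase its current. If every arm fails, test pairs. Balance total RNA with an unrelated cRNA so that you can separate overload from interference.
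5. If you still cannot resolve curves, give the target the large intracellular loop of the C. elegans receptor and rescreen the helpers. This may increase current severalfold.
6. If you use that chimera, make the reciprocal one and test your compounds on it beside the unaltered C. elegans receptor. That shows how much the swap itself changes the pharmacology.

Then collect all six concentration-response curves with one fixed helper mix. Loop swaps can alter EC50 values about twofold and change relative agonist responses, so if the ranking comes from a chimera, tell the chemists to treat close compounds as tied.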